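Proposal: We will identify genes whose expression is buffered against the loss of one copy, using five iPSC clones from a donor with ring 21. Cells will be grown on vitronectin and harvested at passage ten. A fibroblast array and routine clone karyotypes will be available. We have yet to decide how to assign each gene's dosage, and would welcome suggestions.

Review: Your detailed record predates the cultures, and your later one is coarse. Where material can alter as it is propagated, neither kind describes what finally reaches the tube.

Rings are such material, probably because sister chromatid exchange makes them hard to segregate. Cells that drop the ring and duplicate the normal 21 regain the deleted genes, whose normal expression would then pass for perfect buffering.

Even iPSCs with a ring in every metaphase, made from stable fibroblasts, can carry large new losses. Dosage must therefore come from each clone's own harvest. Extract DNA alongside the RNA and run a copy-number array with SNP probes. Calculate copies as 2 × 2^L, where L is the segment's log2 ratio, calibrated on known regions. Exclude clones with two copies and chromosome-wide homozygosity, and test buffering only where a segment fits one copy within noise.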